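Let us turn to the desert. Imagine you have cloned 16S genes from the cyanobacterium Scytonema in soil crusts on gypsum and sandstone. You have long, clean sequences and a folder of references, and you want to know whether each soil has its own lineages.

Separate the gene's copy types first, in your references too, or one organism may appear on distant branches. Find recurring differences among copies within sequenced strains, sort by those, and analyze each type alone. Then trust only clades that parsimony, likelihood, and Bayesian trees all recover. In the marine symbiont Endozoicomonas, sorting can set aside a third of sequences, and methods may still dispute two-thirds of splits. Those fractions may not hold here, so compare your own trees and see whether each strain's copies stay together.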